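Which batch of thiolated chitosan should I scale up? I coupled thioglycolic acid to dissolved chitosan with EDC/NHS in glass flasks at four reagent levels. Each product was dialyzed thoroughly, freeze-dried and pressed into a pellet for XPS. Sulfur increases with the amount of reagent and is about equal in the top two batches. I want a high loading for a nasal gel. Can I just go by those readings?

Total XPS sulfur counts every sulfur atom in the sampled layer, whatever it is attached to. That causes trouble when coupling is performed on a very thin chitosan coating over gold: surplus thiol can apparently take the polymer's place on the metal, raising sulfur as the coating disappears.

You reacted dissolved polymer in glass and then dialyzed it. There was no adsorbed film to lose and no gold to collect thiol, so your reading is reasonable. Scale up the lower of the two top reagent levels, since the extra reagent gains you nothing.

Do the normal checks first. Fit S 2p and compare batches using total sulfur times the area fraction near 164 eV, which excludes oxidized sulfur and any sulfonate buffer. Put a control made without EDC/NHS through the same dialysis to confirm that unbound reagent washes out. Then run Ellman's assay against thiol standards, because the 164 eV signal includes disulfides as well as free thiols. Repeat that assay on the large batch before formulating your gel.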